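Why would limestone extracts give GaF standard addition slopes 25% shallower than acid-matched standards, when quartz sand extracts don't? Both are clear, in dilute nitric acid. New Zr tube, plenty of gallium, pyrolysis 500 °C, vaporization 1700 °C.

Calcium is the likeliest cause, made worse by vaporizing at 1700 °C. Limestone releases a great deal into nitric acid, while quartz releases almost nothing. GaF forms efficiently by about 1300 °C, and extra heat lets calcium compete for fluorine even with excess gallium, probably because it atomizes and forms CaF. Magnesium may add to this if the stone is dolomitic.

The other candidate is background error, since metal nitrates can survive pyrolysis and produce NO bands around the GaF line. That usually shifts the intercept more than the slope.

I'd check in this order:

1. Lower vaporization to about 1300 °C, just hot enough for a strong GaF signal, and compare both slopes again. If they match, that's your fix, though a heavy calcium load may still suppress.
2. Add calcium to a standard at the extract's concentration, using pure calcium carbonate dissolved as your samples were, and run an unspiked blank of it too. A similar 25% drop at 1700 °C implicates the calcium matrix.
3. Dilute an extract fivefold and repeat the additions. If the slope recovers and you have enough signal, keep that dilution.
4. Compare extract and standard spectra. If you see extra bands, subtract a nitrate reference spectrum by least squares correction.

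If suppression remains and you can't dilute, use calcium-matched standards for similar limestones, or keep standard additions for variable ones. A 25% suppression is quite manageable provided the additions are linear. Avoid raising the pyrolysis temperature much, as you'll lose fluorine long before calcium. For an independent check, use a fluoride electrode with TISAB and known additions.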